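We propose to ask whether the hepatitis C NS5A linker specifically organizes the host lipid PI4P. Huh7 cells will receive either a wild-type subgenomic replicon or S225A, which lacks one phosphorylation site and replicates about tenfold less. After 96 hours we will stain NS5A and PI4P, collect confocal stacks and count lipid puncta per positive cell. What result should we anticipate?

The proposal counts the products of a process in two samples that run it at different rates. Less activity generally leaves less product, whichever part of the machinery is impaired.

You should expect fewer PI4P puncta with S225A, along with perinuclear NS5A. But PI4P can also fall in an unrelated weak mutant whose distribution stays normal. The count could thus assign the linker a role in lipid organization that merely reflects reduced replication. Results are not uniform across laboratories, so verify both patterns locally.

Moving to plasmids would leave doubt. S225A clusters from a T7 plasmid but reportedly looks normal from a CMV one, although the latter evidence is thin and the discrepancy unexplained. Either outcome would need confirming during replication.

Please add two domain II mutants with a similar tenfold defect. Establish the match at 96 hours using luciferase normalized to its four-hour value, together with viral protein levels, and include a polymerase-dead background sample. Measure each punctum's shortest distance to the nuclear outline as well as counting. Treat any change shared by the matched mutants as not shown to be specific, and rest the claim on redistribution that they lack.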